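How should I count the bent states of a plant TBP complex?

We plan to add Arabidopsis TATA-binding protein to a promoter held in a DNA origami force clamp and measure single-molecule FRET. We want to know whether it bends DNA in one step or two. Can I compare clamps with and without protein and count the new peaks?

Your only sample with protein also contains origami. With human TBP, that combination gives extra density at efficiencies of 0.4–0.5 that free duplexes lack, and it could pass for your second step. This is unproven for plant TBP, so start by measuring your labelled promoter as a free duplex, with and without protein. A middle peak that appears there too is a candidate state. If it appears only on origami, and its freely fitted area stays steady across conditions, fit it as a fixed-area nuisance Gaussian and leave it out of your state count.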